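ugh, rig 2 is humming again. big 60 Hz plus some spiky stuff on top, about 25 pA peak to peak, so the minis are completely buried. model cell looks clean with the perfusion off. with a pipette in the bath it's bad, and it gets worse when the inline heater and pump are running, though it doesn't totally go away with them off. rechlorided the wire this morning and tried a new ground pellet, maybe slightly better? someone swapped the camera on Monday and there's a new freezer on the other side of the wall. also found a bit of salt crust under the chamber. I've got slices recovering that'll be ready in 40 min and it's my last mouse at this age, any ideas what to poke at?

Go for the salt crust first. My best bet is a leak making a second path from the bath to ground, with the perfusion lines carrying in extra noise. Pull the chamber, wash it and the stage with distilled water, follow with ethanol on the metal, and dry thoroughly. Reseal any leak with vacuum grease, and wipe the holder and ground connector too. The pellet should be the bath's only ground, connected to the headstage. Give that ten minutes.

Next, put a pipette in the bath and watch the trace with pump and heater off, changing one thing at a time. Unplug the new camera's power and data cables, since it can form a ground loop even when switched off. If that helps, find your cell and unplug it before recording. Try the lamp supply and room lights the same way.

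Then bring back the pump and heater separately. If spikes follow the rollers or suction, put drip chambers in both lines to break the fluid column and adjust the outlet for steady suction, or switch to gravity feed. If the heater adds hum, check it for leaks, ground its shield to the rig's common point and move its cable away from the headstage.

The freezer is the least likely, unless the noise comes and goes with its compressor. In that case, run the rig from a single outlet on another circuit. For leftover hum, clip the model cell in place with the pump and heater still on: if it stays clean, keep working on the bath and tubing.

Aim for roughly 5 to 10 pA peak to peak at a 2 kHz filter, with a shallow bath. At 30 minutes, stop hunting and borrow another rig, or use gravity flow with the heater unplugged if room temperature data would be usable. Avoid a notch filter, which distorts minis. Your slices should keep for several hours in bubbled ACSF, so starting late is fine.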